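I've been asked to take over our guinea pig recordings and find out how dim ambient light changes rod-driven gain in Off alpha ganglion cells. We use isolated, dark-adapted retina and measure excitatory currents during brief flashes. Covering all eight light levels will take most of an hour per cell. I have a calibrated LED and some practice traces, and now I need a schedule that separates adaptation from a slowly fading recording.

My instinct is to keep rechecking darkness, but that assumes dark gain is repeatable. In macaque On parasol cells, it is nonlinear, slightly below maximum, and can increase after backgrounds that barely bleach anything. Such an increase could hide a fading recording. The evidence is narrow, so I need to test whether my cells behave similarly.

I'll take dark responses at several strengths first, in unexposed tissue, because I may not get that state back. Then I'll try a reference around 0.05 isomerizations per rod per second, adjusting it until weak responses prove proportional to flash strength and reproducible. That background, with one unchanging flash, will follow every test level.

For each block, I'll subtract preflash current and divide the response by flash strength. Lasting reference shifts beyond trial uncertainty will disqualify the affected stretch. I'll report gain relative to the reference, using only the first block for any dark normalization.

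My first few cells will also get closing dark blocks. Altered dark gain alongside steady reference gain would warn me against trusting repeated darkness.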